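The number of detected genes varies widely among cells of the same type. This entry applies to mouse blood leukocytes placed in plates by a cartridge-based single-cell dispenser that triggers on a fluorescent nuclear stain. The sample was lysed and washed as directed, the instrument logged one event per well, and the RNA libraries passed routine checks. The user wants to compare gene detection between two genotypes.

Measure globin in every well and adjust the genotype comparison for it. A nuclear trigger overlooks accompanying red cells, whose transcripts use up reads. Average log(normalised counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Define tiers at the dips in the histogram and use them as a covariate, or use the continuous value when dips are absent. Retain identifiable leukocytes with sufficient non-globin depth, because outlier removal could discard a large minority of wells despite thorough lysis. Rates on dispensers are uncertain, so count the positive wells in your run.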